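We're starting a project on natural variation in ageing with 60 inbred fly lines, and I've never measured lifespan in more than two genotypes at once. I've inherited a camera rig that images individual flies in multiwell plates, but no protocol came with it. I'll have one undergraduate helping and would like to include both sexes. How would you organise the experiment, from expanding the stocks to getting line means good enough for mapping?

I'd measure lifespan in vials and pilot the rig alongside on two lines. Sealed wells collect droplets that seem to kill some lines more readily, mimicking genetic differences in ageing. Change plates every two or three days and check for wet or stuck bodies.

Expand stocks for two generations at controlled density. Run three blocks, each containing all 60 lines with one vial of 20 per sex, giving 7,200 flies. Start blocks a month apart to spread the work.

Collect over 24 hours, allow two days' mating, then separate sexes. Keep barcoded, randomised vials at 25°C, 60% humidity and 12:12 light. Flip and score Monday, Wednesday and Friday, censoring escapes.

Estimate line means by sex with a mixed model including block and vial, checking Wolbachia status and relatedness before mapping. Sixty lines will only reveal large effects, so add lines before adding flies. Adopt the rig later if its full lifespans track the vials, checking each line and sex, since two lines can't vouch for 60.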